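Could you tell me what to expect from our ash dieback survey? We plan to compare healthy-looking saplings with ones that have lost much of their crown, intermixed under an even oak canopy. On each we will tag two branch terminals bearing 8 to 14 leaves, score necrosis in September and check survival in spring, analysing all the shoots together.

Shade is the usual worry, but your groups share the same canopy. Comparing intact and damaged individuals also raises the question of whether they offer the same parts for measurement, since a change of parts can pass for a change in health. In ash, that happens when wrecked saplings contribute vigorous collar sprouts with more than 20 leaves. For unknown reasons these can escape much of the damage, making their trees look well.

That requires sprouts in the sample, and both your groups supply ordinary branch shoots with at most 14 leaves. Go ahead with one analysis, allowing as usual for shoots sharing a tree. Expect similar leaf necrosis in the two groups, but roughly four times the odds of shoot death on the saplings with dieback.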